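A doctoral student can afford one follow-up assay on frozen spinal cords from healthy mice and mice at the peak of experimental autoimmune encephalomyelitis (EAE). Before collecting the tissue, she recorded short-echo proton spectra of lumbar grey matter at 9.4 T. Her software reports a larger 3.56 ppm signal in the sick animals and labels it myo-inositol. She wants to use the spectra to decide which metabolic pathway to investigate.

**1. Does the label justify pursuing inositol metabolism?**

It does not. Glycine is an abundant neurotransmitter in this tissue and appears to supply most of that signal. Cord lines are too broad to separate the two by integration, and software lacking glycine can credit its signal to myo-inositol.

**2. What should she do before spending the money?**

She should refit out to 4.2 ppm with a sequence-matched basis containing both compounds, then see whether dropping glycine worsens the residual at 3.45–3.65 ppm. She should keep estimates with Cramér-Rao bounds up to about 15% and verify that creatine is steady against water. A myo-inositol increase needs support from its other resonances, including 4.06 ppm. If most myo-inositol estimates fail, its change is unknown.

**3. Which assay is the better choice?**

Unless the refit points to myo-inositol, she should choose amino acid chromatography. The increase is probably glycine, and measuring it directly tests an assignment that still rests on little evidence. Raised glycine would indicate altered amino acid metabolism during neuroinflammation. Establishing gliosis would take separate staining.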